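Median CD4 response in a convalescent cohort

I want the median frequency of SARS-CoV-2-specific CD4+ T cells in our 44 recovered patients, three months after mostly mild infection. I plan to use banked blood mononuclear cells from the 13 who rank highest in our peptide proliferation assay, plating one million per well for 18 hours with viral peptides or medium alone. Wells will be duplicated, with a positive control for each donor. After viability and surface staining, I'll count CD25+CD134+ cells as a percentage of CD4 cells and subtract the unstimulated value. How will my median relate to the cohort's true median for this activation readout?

Suppose the median proves wrong although duplicates agree, unstimulated wells are quiet and every positive control responds. Those checks show that each sample was measured properly, but cannot show whether the donors represent the cohort. The vulnerable step is choosing the 13 strongest proliferators.

Proliferation and CD25/CD134 induction both depend on how many peptide-specific CD4 cells are present, so selecting on one enriches for the other. If the assays ranked donors identically, the median of the 13 would be the seventh highest of 44, near the 85th percentile. Differences in proliferative capacity and assay noise will pull it towards the centre, but the bias would vanish only if the assays were essentially unrelated or donors barely differed. Neither is likely, since convalescent responses commonly span tenfold or more. Subtracting unstimulated values does nothing to correct this selection.

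The planned median will very probably overestimate the cohort's, perhaps by roughly 1.5- to threefold, although the factor cannot be recovered from these donors alone. A cohort estimate requires testing all 44, or a sample drawn randomly across the proliferation ranks. Otherwise, the result should be reported as the median among high proliferators.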